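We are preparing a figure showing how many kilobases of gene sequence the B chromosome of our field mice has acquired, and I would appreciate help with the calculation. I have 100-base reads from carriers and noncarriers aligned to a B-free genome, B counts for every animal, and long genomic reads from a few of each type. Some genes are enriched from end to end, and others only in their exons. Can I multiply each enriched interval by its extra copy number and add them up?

That sum could be far too small. An exon-only signal may come from a complete copy whose introns are too diverged for short reads to map, and introns make up most of a typical mouse gene. Establish what each copy contains before adding lengths.

1. Compare carrier and noncarrier long reads using a genomic aligner. Where excess continues through introns that are much richer in variants than the exons, count the whole copy, measuring its length from the carrier reads.

2. Separately realign candidate, clipped and unmapped long reads with splice-aware GMAP, since ordinary settings can overlook retrocopies. Count only exon length where reads join exons directly.

3. Calculate R, the carrier-to-noncarrier ratio of short-read exon depth, after normalizing by genome-wide means. For well-covered, single-copy diploid loci, multiply each length by 2R − 2. Sum these and divide by the animal's B count.

4. Check that each structure fits all the reads and appears in other carriers.

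Plot unresolved genes as a range, from exon length to approximate full gene length.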